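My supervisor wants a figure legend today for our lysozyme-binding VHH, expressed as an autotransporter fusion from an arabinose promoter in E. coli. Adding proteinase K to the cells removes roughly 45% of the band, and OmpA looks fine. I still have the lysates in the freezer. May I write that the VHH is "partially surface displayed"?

Blot those lysates for soluble periplasmic SurA before making that claim. Difficult fusions can let protease through the envelope, nearly halving SurA while sparing most OmpA, so your loss could be wholly internal. Divide the treated signal by the mock signal for both VHH and SurA. If the ratios agree within replicate scatter, display has not been shown. If the VHH ratio is clearly lower, confirm by staining unpermeabilized cells with displayed and periplasmic controls. Until then, your legend should say that surface exposure is undetermined.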